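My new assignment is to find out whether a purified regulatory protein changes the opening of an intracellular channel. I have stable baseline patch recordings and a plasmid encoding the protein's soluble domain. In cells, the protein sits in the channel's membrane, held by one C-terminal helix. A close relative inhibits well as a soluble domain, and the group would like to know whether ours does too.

The plasmid is tempting, but what would I learn if nothing happened? I could not tell a protein that never regulates the channel from one that needs its missing anchor. The relative offers no assurance. Purified Bcl-2 inhibits IP3R1 without its tail, while Bcl-xL appears to require it. That evidence is narrow, so I need to compare both forms of ours directly.

I will begin with full-length protein, tagged at the N-terminus to leave the anchor free. Next I need an intact mass. A tail clipped during production would leave the tag in place and barely move the band on a gel.

Before patching, I will titrate the preparation in a separate membrane assay of a known function. For an anti-apoptotic protein, protection of liposomes against Bax would serve. A melting curve cannot replace this, because a truncation can gain stability while losing activity.

Finally, I will record vehicle, full-length protein and the soluble domain at submaximal agonist. If only full-length protein works, I will conclude that this assay requires the anchor.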